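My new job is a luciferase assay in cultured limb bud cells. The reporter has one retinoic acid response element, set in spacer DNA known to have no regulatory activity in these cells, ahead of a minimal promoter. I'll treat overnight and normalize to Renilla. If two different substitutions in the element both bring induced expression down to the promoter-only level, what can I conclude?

I'd be inferring a part's job from the failure that follows damaging it. That is risky when the damaged part can drag down others that would work without it. In a natural limb enhancer, several substitutions can abolish expression even though deleting the region doesn't, perhaps because a disturbed complex disables the remainder, or because deletion also takes away a repressor.

Is there anything here to drag down? The element is the entire enhancer, and the spacer is inert. There is no remainder capable of driving expression and no neighboring repressor site. The promoter-only baseline already tells me what absence looks like.

So I can take the ordinary reading, that the element supplies activating input needed for this reporter's induction. I'll run the intact reporter, both mutants and the bare promoter, with and without retinoic acid, in replicate transfections.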